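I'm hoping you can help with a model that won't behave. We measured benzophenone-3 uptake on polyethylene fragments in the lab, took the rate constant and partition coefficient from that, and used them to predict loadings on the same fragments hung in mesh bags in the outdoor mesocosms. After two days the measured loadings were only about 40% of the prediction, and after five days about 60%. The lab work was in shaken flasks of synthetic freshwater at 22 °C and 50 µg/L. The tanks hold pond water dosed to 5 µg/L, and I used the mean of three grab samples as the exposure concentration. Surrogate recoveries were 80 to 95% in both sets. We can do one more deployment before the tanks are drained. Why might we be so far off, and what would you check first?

My best bet is slower transfer through still water inside the bags. The narrowing gap suggests slower uptake more than a lower partition coefficient.

- Check flow first by comparing packed bags with sparsely filled, coarse mesh bags, both still and agitated. If agitation closes the gap, use a tank-specific rate constant.
- Grab samples may overstate available exposure, since organic matter binds benzophenone-3 and it ionises appreciably above pH 7. Measure pH, sample beside the bags daily and model that concentration history.
- Colder water or biofilm could also slow uptake, so log temperature.
- If your lab fit was an exponential forced through zero, fast initial diffusion may have inflated the rate constant. Refit with a free intercept, omitting (0,0), and see whether the predicted loadings fall.

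Before deploying, shake fragments in tank water and synthetic water at 5 µg/L and tank temperature. Matching your prediction in both implicates the bags. Then sample triplicates at 1, 2, 5, 10 and 14 days, so you can refit both parameters if necessary.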